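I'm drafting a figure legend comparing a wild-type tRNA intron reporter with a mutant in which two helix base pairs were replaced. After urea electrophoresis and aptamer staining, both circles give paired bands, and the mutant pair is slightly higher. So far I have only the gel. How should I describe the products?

Write, "Both circles run as doublets, and the mutant migrates more slowly for undetermined reasons." Don't hint at different cut sites. Urea may leave circles partly folded, so substitutions alone can shift them, and one junction can appear in two bands.

Next, run RT-PCR with divergent primers on each excised band, sequence across the join, and align to the corresponding precursor. Claim changed boundaries only if exon bases were gained or intron bases lost. Otherwise, state that no splice-site change was detected, and propose conformation or modification as untested explanations.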